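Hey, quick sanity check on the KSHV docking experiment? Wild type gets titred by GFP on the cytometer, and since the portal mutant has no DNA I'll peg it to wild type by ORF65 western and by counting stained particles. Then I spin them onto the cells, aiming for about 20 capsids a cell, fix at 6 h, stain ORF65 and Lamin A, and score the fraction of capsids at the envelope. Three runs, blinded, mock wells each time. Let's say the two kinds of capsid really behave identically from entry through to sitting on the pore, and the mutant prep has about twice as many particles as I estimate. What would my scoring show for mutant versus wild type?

Let's start with what we count, which is ORF65 spots at the Lamin A rim divided by all ORF65 spots in the cell. That signal needs neither DNA nor GFP. If wild type delivers 20 capsids and, say, half reach the envelope, we score 10 out of 20. With twice the mutant input, we score 20 out of 40. The dosing error cancels as long as the capsids act independently.

Could we saturate something and break that independence? We would need docking sites or transport to become limiting between 20 and 40 capsids per cell. A nucleus has roughly a few thousand pores, so we would occupy around one percent at most, and that load is also small for the cell's uptake and transport machinery. If entry did become somewhat less efficient, we would mainly have fewer internalised capsids to score.

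Could we lose counts because spots merge? That would lower the mutant fraction if merging happened mostly at the rim. But we are spreading a few dozen spots, each roughly 0.3 micrometres wide, over several hundred square micrometres of envelope. Even with some clustering near the centrosome, we should get only occasional overlaps, far short of mimicking a docking defect.

Finally, some capsids will lie beside the envelope without docking, and we would count those even if nothing bound a pore. That background also scales with input, so it contributes the same fraction to both samples. A real docking failure would pull the mutant down towards that baseline, whereas extra particles would not.

So we should see essentially the same envelope-associated fraction for mutant and wild type. The mutant will show about twice as many capsids per cell, both in total and at the envelope, and scoring the fraction takes care of that.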